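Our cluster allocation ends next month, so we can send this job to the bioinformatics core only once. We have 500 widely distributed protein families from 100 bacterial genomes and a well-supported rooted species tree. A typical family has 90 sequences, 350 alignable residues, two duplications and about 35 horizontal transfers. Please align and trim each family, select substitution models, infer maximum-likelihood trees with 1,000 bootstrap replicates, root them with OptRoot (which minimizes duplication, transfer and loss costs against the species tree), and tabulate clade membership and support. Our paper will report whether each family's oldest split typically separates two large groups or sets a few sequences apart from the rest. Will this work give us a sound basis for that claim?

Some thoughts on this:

The claim rests on where 500 roots fall, so what could move a root between the raw sequences and the final table? Trimming discards some signal, and 350 residues will leave many short branches unresolved among 90 sequences. Alone, that would mostly add noise, which so many families could absorb. But OptRoot receives those mistaken branches as fact and has to explain them with extra events.

Does the true history contain enough information to overcome that? Duplications can anchor a root, because misplacing it tends to require extra duplications and losses, but there are only two here. Transfers number about 35, and they can connect distant lineages at a fixed cost. Moving the root can therefore often be accommodated by reinterpreting a few transfers, leaving many positions tied or nearly tied. A well-supported species tree cannot break those ties.

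Would the resulting errors cancel? An unrooted tree of 90 sequences has 177 branches, of which 90 lead to single sequences and many others to tiny clades. A poorly constrained root thus has far more lopsided places to land than balanced ones. A sequence transferred from far away may also be cheap to place outside everything else. Errors could accumulate toward one of the two answers being tested, and more families would only make that answer look more precise.

Would the bootstraps expose this? They measure support for unrooted splits, so a split can score 100 percent and still be the wrong place for the root.

I would not rely on the job as written, because I see a substantial risk of an artificial excess of lopsided oldest splits, though I cannot say how large. In the same submission, I would add minimal ancestor deviation rooting, which uses branch lengths, and run simulated families with known balanced and lopsided roots, matching transfer levels and realistic rate variation through the whole pipeline. Make the claim only if it holds under a method that distinguishes those simulated cases.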